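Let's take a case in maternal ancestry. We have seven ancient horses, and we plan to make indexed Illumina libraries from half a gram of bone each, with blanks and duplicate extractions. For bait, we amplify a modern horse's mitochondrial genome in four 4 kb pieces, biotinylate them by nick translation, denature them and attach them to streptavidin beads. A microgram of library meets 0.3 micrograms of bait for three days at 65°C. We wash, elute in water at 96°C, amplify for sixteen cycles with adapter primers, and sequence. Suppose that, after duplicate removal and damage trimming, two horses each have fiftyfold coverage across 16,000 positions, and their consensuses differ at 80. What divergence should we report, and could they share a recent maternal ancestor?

Eighty differences across 16,000 positions is 0.5%, provided both consensuses represent the ancient animals.

One concern is modern bait entering the reads. Water at 96°C can release some biotinylated DNA from streptavidin, so carryover is plausible. However, the bait has no adapters or indexes and cannot amplify exponentially with adapter primers. A sequenceable chimera would require an incomplete library strand to extend on bait and then switch templates again to acquire the second adapter. Such events should be rare with short ancient inserts. To change a consensus at fiftyfold coverage, they would have to supply about half the unique reads at a site. Even then, copying the same bait into both samples would tend to erase differences, so it would not explain 80 of them.

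Residual damage and nuclear mitochondrial insertions could also cause false calls. After trimming, damage affects a small minority of reads at any position, while true mitochondrial molecules normally far outnumber nuclear copies. These might affect a few sites, but almost all 80 would have to be wrong to suggest close maternal kinship.

The divergence to report is 0.5%, or five differences per thousand compared sites. The horses do not share a recent maternal ancestor, since close maternal relatives would be identical or differ at only one or two positions. At a rough rate of 2 to 7 × 10⁻⁸ substitutions per site per year, their maternal lines separated roughly 35,000 to 125,000 years before they lived, assuming similar sample ages.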